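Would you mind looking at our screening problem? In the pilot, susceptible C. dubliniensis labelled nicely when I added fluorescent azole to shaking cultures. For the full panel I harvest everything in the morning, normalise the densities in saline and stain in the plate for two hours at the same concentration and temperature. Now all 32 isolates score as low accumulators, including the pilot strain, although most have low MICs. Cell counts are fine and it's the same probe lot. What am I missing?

My best bet is the saline. Your pilot cells were growing in medium, whereas the panel cells spend two hours without nutrients, and fluorescent azoles can leave even susceptible Candida dark in buffer. Visible labelling probably needs growth, when cells are making ergosterol, so stain in medium. Just adding glucose to the saline is unlikely to help. Since the pilot strain failed too, these scores reflect the assay and shouldn't be read as resistance.

Culture age is the next suspect, and may be adding to it. If the morning harvest is from overnight cultures, the cells are probably near stationary phase, with less permeable walls and little ergosterol synthesis. Dilute them to an OD600 of about 0.1 in the pilot medium and grow for three to four hours. Then normalise to the pilot density in that same warm medium and add the probe, keeping saline for the final washes.

The plate itself comes third. Cells settle without shaking, and hydrophobic probes can stick to polystyrene or precipitate in saline. Use a shaken polypropylene deep-well plate, and match the pilot's final DMSO concentration.

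The need for medium may vary with probe and species, but you can separate these causes in a day with the pilot strain. Stain overnight and log-phase cells, each in saline and in medium, in both shaken tubes and the plate. That gives eight samples, plus unstained controls, all read at identical settings. Rescue by medium implicates the saline, rescue by regrowth implicates culture age, and a signal only in tubes points to the plate or mixing. If even log-phase cells in medium in a tube are dim, try a fresh probe aliquot and check the detection settings. If you've also changed instruments, the pilot's cutoff won't carry over.

Should plates remain unreliable, run the panel in shaken tubes in batches of eight to twelve. Either way, include the pilot strain in every run, ideally alongside a known low accumulator, score isolates relative to it, and reject any run in which it fails to label. Keep measuring MICs, since brightness needn't track them even when the assay works. Have a quick look under the microscope too, because medium at 37°C can encourage filaments or clumps that distort the readings.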